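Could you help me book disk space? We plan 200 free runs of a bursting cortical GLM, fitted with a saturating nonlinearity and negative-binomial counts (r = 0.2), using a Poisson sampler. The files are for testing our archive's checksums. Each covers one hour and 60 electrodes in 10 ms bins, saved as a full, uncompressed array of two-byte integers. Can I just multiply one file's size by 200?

You're replacing the random element in a model that drives itself, which can change how long it stays active. At saturation, chance dips offer an escape that chance peaks cannot. In fits like yours, negative-binomial zeros probably bring bursts to an end, so expect Poisson sampling to give frequent, longer ones.

To upset your booking, however, those longer bursts would have to occupy more bytes. They could in a list of spike times, but your arrays have fixed dimensions, and a zero takes the same space as any other count. Checksums don't require realistic bursts either.

Go ahead and multiply. Each run holds 360,000 bins × 60 electrodes × 2 bytes, or 43.2 MB. All 200 come to 8.64 GB plus headers, so book 9 GB.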